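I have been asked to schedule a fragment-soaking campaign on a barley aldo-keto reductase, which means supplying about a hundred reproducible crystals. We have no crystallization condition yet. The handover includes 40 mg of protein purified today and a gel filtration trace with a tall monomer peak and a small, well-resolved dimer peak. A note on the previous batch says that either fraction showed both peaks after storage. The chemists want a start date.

Species that regenerate each other yet elute separately are exchanging slowly. Today's trace may therefore understate the dimer, which could even dominate after a few cold days. My crystal supply might depend on just one species, used fresh, so I can't schedule around a merged stock.

I'll separate 25 mg now and screen immediately. The other 15 mg stays at 4 °C at several mg/mL. Identical daily injections for at least three days will give me dimer area divided by monomer plus dimer area. At the plateau, or sooner if aggregate grows or recovery drops, I'll separate that portion, concentrate it and set trays at once, matching screens, mg/mL and temperature between species.

Production trays then need newly eluted protein of whichever species works, or aliquots frozen at elution and checked on the column after thawing. Support for this comes from only one protein, so I'll let our own screens choose the species. The chemists get their date once a hit repeats from a second fresh separation.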